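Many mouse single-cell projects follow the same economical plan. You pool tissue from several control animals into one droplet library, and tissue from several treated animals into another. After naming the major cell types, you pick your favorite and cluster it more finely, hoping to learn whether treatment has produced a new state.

Before discarding the other cell types, use them as witnesses. Compare libraries within each, and list genes that at least double everywhere or halve everywhere. Coherent pathways may be biology, but a few unrelated genes suggest a library artifact that could manufacture your new state. Remove those from the variable features before PCA. Remember Cmss1 and Cdk8 especially: they look innocent and escape standard filters, yet belong beside Gm42418 and Malat1 on your exclusion list. That advice comes from observation, so check how your clusters change without them.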